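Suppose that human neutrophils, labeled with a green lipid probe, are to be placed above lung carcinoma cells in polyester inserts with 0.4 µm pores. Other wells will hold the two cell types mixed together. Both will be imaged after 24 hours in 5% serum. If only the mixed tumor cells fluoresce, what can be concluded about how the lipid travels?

The comparison changes two things at once: it separates the cells, and it puts a sieve between them. Material that must escape an enclosure to be counted is underestimated whenever escape is difficult. Infected kidney stones, for example, can culture negative after brief hand grinding, probably because microbes stay locked in coarse fragments.

Here the enclosure is the insert. Albumin-bound fatty acids fit its pores, but large microvesicles and lipid droplets may not. The supposed result therefore cannot establish that contact is necessary.

Because neutrophil-conditioned medium can deliver lipid when inserts show none, the design needs both. Incubate washed donors in dye-free medium for 24 hours, then remove them at 300 × g for five minutes, retaining any floating layer. Apply the medium without filtering or freezing, and image at 6 and 24 hours. Signal from this medium, with none from the final donor wash, shows transfer without contact. Its disagreement with the insert suggests a large carrier, which must be isolated and imaged before it is named.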